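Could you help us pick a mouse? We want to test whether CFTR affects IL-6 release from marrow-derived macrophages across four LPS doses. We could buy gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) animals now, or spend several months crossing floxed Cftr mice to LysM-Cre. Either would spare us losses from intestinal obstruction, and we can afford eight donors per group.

Your first option leaves a functional gene in the cells and relies on its being dormant. Components labelled inactive often do enough to make a real dependence disappear from view. By a different mechanism, the protein carrier TRC40 keeps some cargo after its binding groove is supposedly disabled, possibly through charge attraction, making the groove seem irrelevant. For you, human CFTR could mask the loss of mouse Cftr and yield a false negative.

Gut-corrected macrophages do express that transgene, despite its intestinal promoter. Although rescue hasn't been demonstrated, normal IL-6 release wouldn't tell you that CFTR is unneeded. Make the LysM-Cre cross, using stock without the rescue transgene and Cre-matched controls. Deletion can be incomplete, so measure its efficiency in the differentiated macrophages, and confirm deficiency with RNA and protein assays that would see either species' CFTR.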